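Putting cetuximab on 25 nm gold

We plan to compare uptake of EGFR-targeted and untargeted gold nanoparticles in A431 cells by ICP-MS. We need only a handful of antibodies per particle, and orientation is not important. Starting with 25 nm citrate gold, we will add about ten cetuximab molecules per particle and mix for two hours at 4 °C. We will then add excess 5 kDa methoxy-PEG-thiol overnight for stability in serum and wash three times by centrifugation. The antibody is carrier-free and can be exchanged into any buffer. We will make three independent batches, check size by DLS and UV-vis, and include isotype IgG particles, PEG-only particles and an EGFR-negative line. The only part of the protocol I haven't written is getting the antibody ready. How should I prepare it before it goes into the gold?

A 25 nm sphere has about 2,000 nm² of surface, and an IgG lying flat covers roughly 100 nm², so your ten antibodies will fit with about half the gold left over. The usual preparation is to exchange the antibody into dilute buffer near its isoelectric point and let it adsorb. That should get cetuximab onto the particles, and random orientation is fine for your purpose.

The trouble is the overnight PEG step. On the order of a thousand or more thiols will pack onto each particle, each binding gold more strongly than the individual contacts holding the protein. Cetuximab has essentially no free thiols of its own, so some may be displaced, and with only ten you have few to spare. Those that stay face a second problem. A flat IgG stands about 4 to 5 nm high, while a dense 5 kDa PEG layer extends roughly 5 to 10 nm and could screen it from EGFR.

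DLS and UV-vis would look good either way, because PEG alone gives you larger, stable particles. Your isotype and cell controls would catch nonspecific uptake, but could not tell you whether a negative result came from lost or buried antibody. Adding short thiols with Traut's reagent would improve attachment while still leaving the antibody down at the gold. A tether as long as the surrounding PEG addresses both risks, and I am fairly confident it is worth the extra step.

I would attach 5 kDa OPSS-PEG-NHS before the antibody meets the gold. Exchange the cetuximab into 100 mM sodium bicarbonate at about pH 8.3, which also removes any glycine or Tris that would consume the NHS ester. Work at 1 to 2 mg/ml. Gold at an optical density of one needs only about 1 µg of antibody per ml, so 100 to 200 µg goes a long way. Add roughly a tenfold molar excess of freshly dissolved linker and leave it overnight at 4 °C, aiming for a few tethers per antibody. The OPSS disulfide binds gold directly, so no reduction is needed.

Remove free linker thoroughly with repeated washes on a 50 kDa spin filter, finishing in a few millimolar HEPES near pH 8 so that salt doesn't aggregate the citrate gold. Give the isotype IgG the same treatment. That leaves the question of how you will know that the antibody stayed on. Results differ among labs on how much adsorbed protein a thiol backfill removes, so displacement is a risk to check with your own particles, and a linker does not guarantee full retention either. None of your planned measurements counts antibodies.

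Before using cells, take an aliquot of each batch after the overnight backfill and all three washes, and determine its particle concentration by absorbance. Release the protein with DTT, heat with SDS at 95 °C for 15 minutes, pellet the gold, and run the supernatant on a fluorescently stained gel beside known amounts of plain and PEGylated cetuximab. For the first batch, carry unmodified antibody through the same steps to see whether the anchor makes a difference in your hands. Go ahead with the uptake comparison once the linked preparation shows the handful of antibodies per particle that you need.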